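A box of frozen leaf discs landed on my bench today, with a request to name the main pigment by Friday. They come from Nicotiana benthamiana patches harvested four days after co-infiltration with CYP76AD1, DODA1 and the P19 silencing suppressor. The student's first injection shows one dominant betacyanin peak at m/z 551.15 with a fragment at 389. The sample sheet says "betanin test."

That loss of 162 indicates a sugar, but who attached it? Nothing in the infiltration mix does that job, so the leaf chose the position. In this host I should expect mostly gomphrenin I, probably from an enzyme that glucosylates betanidin at position 6. Betanin needs position 5. The existing injection cannot decide between them, because they share the parent ion, the fragment and absorbance near 538 nm.

My first job is therefore to find two standards. Beetroot will locate betanin and isobetanin, and I can isolate gomphrenin I from Gomphrena globosa flowers. I will try C18 with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, make sure the standards separate, and compare the sample's retention time. Then I will spike each into its own aliquot and look for a single, taller peak.

I will also request leaves given an additional 5-O-glucosyltransferase, which should make betanin. My prediction has little published backing and nobody has pinned it to a host enzyme here, so the name stays provisional until the spikes are done.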